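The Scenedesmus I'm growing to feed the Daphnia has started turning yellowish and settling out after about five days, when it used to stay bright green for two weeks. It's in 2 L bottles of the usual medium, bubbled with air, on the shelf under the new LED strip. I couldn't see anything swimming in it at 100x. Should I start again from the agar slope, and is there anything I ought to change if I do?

My best bet is the new LED strip rather than the culture. Restart from the slope, since it costs little, but change the lighting too or it will probably happen again. These are the likely causes, in order.

1. Brighter light is making the culture exhaust its nitrogen sooner. It would get dense and green quickly, then yellow and sink. Dim the light, or replace a third to half of the culture with fresh medium every two or three days.

2. The light is bleaching the cells. In this case they go pale without ever getting dense. Aim for 50 to 100 µmol photons/m²/s (roughly 3,500 to 7,000 lux of white light) for 16 hours a day, and shade newly inoculated bottles.

3. Fast growth is using up the CO2. A pH near 10 late in the light period points to this, and can precipitate iron and phosphate and clump the cells. Bubble harder and reduce the light.

4. The strip is warming the bottles. Check the liquid in the afternoon, and move them away if it is much above 25 °C.

The quickest test is to split some yellowing culture into three flasks. Add nitrate at the normal recipe concentration to one, shade another by half, and leave the third alone. Regreening within two or three days with nitrate means starvation, while recovery in the shade points to light or heat.

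Meanwhile, start the slope in 50 to 100 mL under gentle light and scale up with about a 10% inoculum. If shaded bottles also fail, remake the medium stocks and look at 400x for chytrids or similar parasites attached to the cells, which you could easily miss at 100x. If you find any, autoclave the bottles and replace the tubing and air filters.

Harvest for the Daphnia while the culture is still green, because starved algae are poorer food. A concentrate kept dark at 4 °C will cover you for a couple of weeks.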